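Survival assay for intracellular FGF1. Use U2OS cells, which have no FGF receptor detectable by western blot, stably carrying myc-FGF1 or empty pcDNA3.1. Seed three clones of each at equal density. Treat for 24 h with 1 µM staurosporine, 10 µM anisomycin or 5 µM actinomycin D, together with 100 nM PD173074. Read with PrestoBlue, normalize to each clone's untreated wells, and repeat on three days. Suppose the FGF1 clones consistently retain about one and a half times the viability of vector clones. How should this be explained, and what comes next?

PrestoBlue reports the reducing activity of living cells, and normalizing each clone to its untreated wells corrects for baseline differences in cell number and metabolism. FGF1 lacks a signal peptide and stays mainly inside the cell, although stressed or dying cells can release it.

Could released FGF1 protect neighbouring cells if receptor inhibition weakened over 24 h? That would require both enough receptor to signal and a substantial failure of the inhibitor. These cells have too little receptor to detect by blot, and PD173074 remains in the medium at several times the concentration needed for half-maximal inhibition of FGFR1. Any released FGF1 is also diluted into the medium, where it is unstable without added heparin. Surface signalling is therefore very unlikely to produce a 1.5-fold advantage.

The result is best explained by intracellular FGF1 protecting the cells independently of receptor kinase activity. Agreement across three clones per group argues against a clonal accident. Protection against a kinase inhibitor, a translation inhibitor and a transcription inhibitor suggests that it acts on a shared part of the death pathway.

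Next, confirm that the advantage reflects reduced apoptosis by measuring annexin V staining, caspase-3/7 activity and PARP cleavage. Then locate the step involved by examining Bax activation and cytochrome c release, testing a nuclear localization mutant, and using the myc tag to pull down binding partners. Since U2OS cells have wild-type p53, knocking it down will test whether protection depends on it.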